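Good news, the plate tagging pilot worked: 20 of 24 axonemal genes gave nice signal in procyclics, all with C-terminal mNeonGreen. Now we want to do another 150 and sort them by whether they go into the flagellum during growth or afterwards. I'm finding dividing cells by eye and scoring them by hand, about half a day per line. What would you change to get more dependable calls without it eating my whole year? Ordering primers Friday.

For Friday, order primers for both termini, including the pilot genes, and make separate mNeonGreen lines. C-terminal tagging can make a late protein look early despite correct localisation, possibly by replacing the regulatory 3′ UTR or disturbing interactions. How often is unknown. N-terminal tagging keeps that UTR, though it can also perturb the protein. If doubling up is too much, start N-terminally and treat single-tag calls as provisional.

I'd stop finding cells at the eyepiece and collect tiled images automatically. Grow the lines to mid-log in plates, settle them in glass-bottom 96-well plates, fix briefly with formaldehyde and add Hoechst. Take phase, DNA and mNeonGreen images of about 1,000 cells per line, which should give at least 50 usable dividing cells. Use Fiji or CellProfiler to pick out those with two kinetoplasts and make galleries you can score blind in minutes. Without a motorised stage, random fields feed the same pipeline.

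For dependable calls, measure background-subtracted intensity per micron in the new flagellum (the more posterior one), divide by that of the old, and plot this against new flagellum length. Proteins incorporated during growth should sit near one throughout with both tags, while late arrivals stay low or catch up. If only the N-terminal fusion favours the old flagellum, suspect late incorporation. Allow an intermediate class, and repeat those lines from a second culture.

Another improvement would be a parental line carrying a red axonemal marker, such as PF16 tagged with mScarlet-I (original mScarlet matures slowly and may miss young flagella). Late proteins leave the new flagellum dark, so tracing in green misses exactly the cells you want. Make that line while the primers are coming, using a different drug marker, or counterstain the paraflagellar rod if you can't wait, accepting that you'll miss the shortest flagella.

At your pilot rate, expect about 25 C-terminal failures, which the N-terminal lines may cover. Transfect in batches of 24 or 48, freeze the populations early and skip cloning. Test the analysis against your 20 hand-scored lines before fixing the thresholds, and put parental cells plus an early and a late example, if you have them, on every plate.

Equal brightness can't distinguish stable incorporation from rapid exchange, and fluorophore maturation can make new flagella slightly dimmer with either terminus tagged. For the handful of interesting or ambiguous hits, follow up with a HaloTag pulse-chase to separate old protein from new. Where the termini disagree, check untagged cells with an antibody against the protein.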